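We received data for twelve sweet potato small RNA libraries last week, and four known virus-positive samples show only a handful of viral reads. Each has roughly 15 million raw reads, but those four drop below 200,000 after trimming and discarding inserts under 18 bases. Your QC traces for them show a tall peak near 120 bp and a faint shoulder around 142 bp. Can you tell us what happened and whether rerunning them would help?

Those four libraries are mostly adapter dimer. The 120 bp peak is adapters joined without an insert, and the 142 bp shoulder is the real library. Resequencing them unchanged would give the same result.

- The quickest fix is for us to purify the 140 to 150 bp band on a 6% polyacrylamide gel and resequence, provided a new trace shows it dominating.
- If too little remains, they need remaking. Low small RNA input or ligation inhibitors are the likely causes, so re-extract with CTAB and isopropanol, and dilute the adapters if input is low.

Please send any remaining RNA or frozen leaf, ideally giving 1 µg of RNA with a 260/230 near 2. Meanwhile, treat these four as failed tests rather than virus negatives.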